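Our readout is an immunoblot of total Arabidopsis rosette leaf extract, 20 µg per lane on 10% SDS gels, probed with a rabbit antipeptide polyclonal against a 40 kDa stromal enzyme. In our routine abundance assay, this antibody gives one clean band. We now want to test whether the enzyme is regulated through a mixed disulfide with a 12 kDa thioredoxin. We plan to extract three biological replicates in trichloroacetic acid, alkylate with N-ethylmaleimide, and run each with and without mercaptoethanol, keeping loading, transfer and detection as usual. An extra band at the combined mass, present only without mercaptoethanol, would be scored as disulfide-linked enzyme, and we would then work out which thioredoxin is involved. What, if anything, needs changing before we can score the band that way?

Your conjugate first has to survive extraction. Trichloroacetic acid halts thiol exchange, and N-ethylmaleimide blocks free thiols as the pellet is dissolved, so disulfides should be neither lost nor created to any great extent. Alkylation could alter the epitope if your peptide contains cysteine, but you would see that as a weakened 40 kDa band in the reduced lanes. The partner's identity is something you already plan to establish afterwards.

Next comes the gel, where 40 plus 12 kDa puts the conjugate at about 52 kDa. In total leaf extract, that is almost exactly where the Rubisco large subunit runs, and it will make up several micrograms of your 20 µg load. So much protein can displace and distort a minor band, compete with it for the membrane and obstruct antibody access. A real conjugate could therefore look faint, misplaced or absent.

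The same mass of protein can also bind antibody weakly. Your clean routine blot argues against that for reduced Rubisco, but it does not test the unreduced, alkylated material. Nor does it show that you can detect your enzyme at that position, since the free form runs well below it. The mercaptoethanol comparison cannot settle this, because reduction may also change Rubisco's migration and background. Both a band and a blank would be ambiguous.

Loading less would lose conjugate along with Rubisco, and the usual depletion methods need native extracts, which would sacrifice your acid trapping. However, enzyme released from a true conjugate will return to 40 kDa, where you know the antibody works.

Keep the extraction, but add a reducing second dimension before scoring. Cut out the nonreduced lane, soak it in SDS buffer with reductant, run it on a second gel and blot that, even if the first blot shows no extra band. Score the enzyme as disulfide-linked if a distinct spot falls below the diagonal, from about 52 kDa in the first dimension to 40 kDa in the second.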